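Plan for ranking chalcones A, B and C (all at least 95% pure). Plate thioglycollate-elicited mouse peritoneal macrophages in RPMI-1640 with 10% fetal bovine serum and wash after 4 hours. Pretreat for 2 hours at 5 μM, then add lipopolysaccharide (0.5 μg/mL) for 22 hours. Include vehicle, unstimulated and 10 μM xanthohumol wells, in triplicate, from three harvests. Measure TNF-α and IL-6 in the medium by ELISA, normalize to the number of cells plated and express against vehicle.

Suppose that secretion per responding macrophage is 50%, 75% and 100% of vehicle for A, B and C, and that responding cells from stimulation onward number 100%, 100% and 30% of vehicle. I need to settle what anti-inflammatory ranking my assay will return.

My ELISA measures total cytokine in the well, which is secretion per cell multiplied by the number of responding cells. Dividing by cells plated applies the same denominator everywhere, so it cannot correct for cells lost afterwards.

That makes me wonder whether killing or disabling macrophages could pass for suppression. C would overtake B if responding cells fell below 75%, and A if they fell below 50%. At 30% from stimulation onward, it is well past both thresholds, with no early period of full secretion to compensate. A gives 0.50 × 1.00, or 50% of vehicle, B gives 75%, and C gives 1.00 × 0.30, or 30%. Neither high purity nor my xanthohumol and unstimulated wells would expose the cause.

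My assay will therefore return C > A > B in apparent anti-inflammatory activity for both cytokines, although the true per-cell ranking is A > B > C, with C inactive. I need to measure viable cells in matched, lipopolysaccharide-treated wells at stimulation and harvest, normalize to those counts, and rank only at concentrations that preserve viability. If C leaves cells alive but unresponsive, I would need intracellular cytokine staining to see that.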